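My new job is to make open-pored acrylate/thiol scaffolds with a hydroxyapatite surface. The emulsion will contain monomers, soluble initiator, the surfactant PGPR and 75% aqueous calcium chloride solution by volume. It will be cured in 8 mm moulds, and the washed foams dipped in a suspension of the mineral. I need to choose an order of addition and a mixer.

Mineral and surfactant in one recipe make me think of two stabilizers interfering at an interface. When they share an emulsion, early surfactant can destabilize it, probably by changing particle wetting, and a small final dose can leave pores closed. There I'd add it, diluted in monomer, before the last water portion, and shake. I'd also check that against other timings, since labs get mixed results.

All of that requires particles to be present while the droplets are liquid. Mine arrive after the polymer has set. PGPR has the interface to itself, with no particles to alter and no shells to cross, and the doubt about centrifugal mixing of particle emulsions doesn't arise either.

I'll dissolve PGPR in the monomers at the start, incorporate the water in the centrifugal mixer, and cure as usual.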